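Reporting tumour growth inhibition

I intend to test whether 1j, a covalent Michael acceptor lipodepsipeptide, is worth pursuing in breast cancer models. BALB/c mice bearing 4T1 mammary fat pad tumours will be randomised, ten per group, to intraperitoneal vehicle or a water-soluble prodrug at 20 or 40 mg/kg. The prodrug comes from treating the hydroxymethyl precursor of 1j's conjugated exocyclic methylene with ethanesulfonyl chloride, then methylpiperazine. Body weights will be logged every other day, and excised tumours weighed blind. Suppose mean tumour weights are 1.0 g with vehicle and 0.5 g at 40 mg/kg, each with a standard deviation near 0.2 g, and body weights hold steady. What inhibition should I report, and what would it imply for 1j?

I start by following the molecule. Sulfonylation makes the hydroxyl a leaving group, and methylpiperazine ends up on that carbon, either by displacement or by elimination and addition. What enters the syringe is therefore the amine adduct of 1j, soluble when protonated, with its Michael acceptor masked.

Could it stay masked and be a poor stand-in? Within minutes of injection it is being buffered towards pH 7.4 and absorbed. As a beta-amino carbonyl compound, it can shed the amine by retro-Michael elimination, regenerating 1j, which then meets albumin, glutathione and its targets. If clearance outruns release, some dose is wasted, but that would understate the potency of 1j. To mislead me in the other direction, the intact adduct or freed methylpiperazine would have to halve tumour growth itself, which seems much less likely than action through the restored electrophile. Some release could also occur while the solution waits, so I would prepare it fresh.

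Could the tumours simply be growing in sick mice? Steady body weights argue against toxicity severe enough to explain a halving.

I would report 50% inhibition by final tumour weight at 40 mg/kg of prodrug, calculated as 1 minus 0.5/1.0. The difference is 0.5 g with a standard error near 0.09 g, giving a rough 95% interval of 35 to 65% inhibition. That supports pursuing 1j, delivered as this prodrug, with no gross toxicity evident in this model. Next I would compare the 20 mg/kg response and measure 1j release in plasma.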